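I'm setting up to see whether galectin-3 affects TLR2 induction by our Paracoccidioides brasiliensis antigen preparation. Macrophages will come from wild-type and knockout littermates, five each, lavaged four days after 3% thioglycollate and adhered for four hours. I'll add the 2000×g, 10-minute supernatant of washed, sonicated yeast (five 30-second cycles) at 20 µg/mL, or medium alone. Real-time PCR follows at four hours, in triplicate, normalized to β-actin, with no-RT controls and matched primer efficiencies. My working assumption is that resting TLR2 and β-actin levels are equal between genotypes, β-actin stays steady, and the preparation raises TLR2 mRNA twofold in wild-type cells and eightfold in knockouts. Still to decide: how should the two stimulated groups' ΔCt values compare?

I'll define ΔCt as Ct(TLR2) minus Ct(β-actin), so more TLR2 message means a smaller value. With equal resting levels and steady β-actin, both genotypes start from the same ΔCt, which I'll call B. At close to 100% efficiency, twofold induction gives B minus 1, and eightfold gives B minus 3.

I wonder first whether the sonicate could deliver unequal stimuli. Sonication may leave some yeast intact, but 2000×g for ten minutes should pellet cells that large. Small wall fragments will remain with the soluble material, and they are simply part of the preparation. If one mixed batch goes onto both genotypes, its composition can affect the size of the response, but it cannot alter the arithmetic for the fold changes assumed.

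I also consider whether the adherent populations differ, since galectin-3 can influence recruitment and adhesion. Normalizing to β-actin handles differences in cell number, and four-day thioglycollate exudates should be predominantly macrophages after adherence and washing. To cancel the expected gap, a difference in composition would have to shift the baseline TLR2-to-actin ratio about fourfold. That seems unlikely, is excluded by the working assumption, and would show in the medium-only wells.

So I expect the stimulated knockout ΔCt to be about two cycles lower than the stimulated wild-type ΔCt, corresponding to fourfold more normalized TLR2 mRNA. If both resting values were 8, for illustration, I would see 7 in wild-type cells and 5 in knockouts. Relative to each genotype's medium control, the ΔΔCt values would be −1 and −3. If the matched efficiencies were nearer 90%, the gap would be about 2.2 cycles, with the same interpretation.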